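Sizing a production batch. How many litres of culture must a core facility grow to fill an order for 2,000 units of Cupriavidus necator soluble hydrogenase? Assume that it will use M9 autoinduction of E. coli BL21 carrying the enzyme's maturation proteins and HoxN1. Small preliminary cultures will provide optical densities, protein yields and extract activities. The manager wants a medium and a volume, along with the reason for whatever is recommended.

The usual approach is to copy a hydrogenase medium and scale up from one pilot, but the copied nickel dose may depress activity and inflate the volume. In this system 1 µM NiCl2 is sufficient, and with HoxN1, 25–100 µM can reduce activity considerably. The IPTG-induced regulatory hydrogenase instead gains up to 100 µM, a pattern with limited replication.

Since outcomes vary among laboratories, first grow triplicate pilots at 0, 1, 25, 100 and 500 µM under production conditions. Measure final density, specific activity and protein recovered. For any dose:

Litres required = 2,000 ÷ (units per milligram × milligrams of extract protein per litre).

The manager should be told that this advice rests on how activity behaves, and that the mechanism is unsettled. Nickel might accumulate to toxic levels inside the cells, or slower growth might postpone induction and maturation. Neither explanation is proven. Nor is it known why the two systems diverge, because they differ at once in enzyme, medium and induction.

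Size the batch at 1 µM unless the pilots show further gains. In that event, use the lowest dose combining full activity with acceptable growth.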